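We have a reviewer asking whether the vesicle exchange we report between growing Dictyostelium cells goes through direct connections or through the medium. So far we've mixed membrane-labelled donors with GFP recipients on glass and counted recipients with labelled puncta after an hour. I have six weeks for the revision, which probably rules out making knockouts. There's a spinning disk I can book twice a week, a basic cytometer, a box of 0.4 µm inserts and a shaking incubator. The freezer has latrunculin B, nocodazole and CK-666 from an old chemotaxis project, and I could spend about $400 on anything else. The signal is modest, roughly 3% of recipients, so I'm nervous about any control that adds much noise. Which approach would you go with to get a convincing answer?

I'd use the inserts as the main test, backed by conditioned medium and live imaging. Skip the drugs, since actin inhibitors also block uptake from the medium and nocodazole disturbs vesicle traffic. Your latrunculin B can also induce nanotubes in growing Dictyostelium, adding the connections you meant to remove. If the reviewer insists on an inhibitor, use 50 µM cytochalasin D and check live that tubes are gone, though it impairs uptake too.

1. Spend the first week piloting, with recipients on glass and donors either mixed in or on an insert above. Match cell numbers, volume and timing, and include recipients alone and a mixture made just before scoring.

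2. Add recipients given fresh donor medium, cleared at about 500 g for five minutes, both unfiltered and filtered. This matters because inserts hold back larger vesicles. Test the final donor wash too, for free dye.

3. Run four independent repeats over the next three weeks. Fix the samples if your label tolerates it, so they can share microscope slots, and score about 1,000 recipients per condition blind. At 3%, that gives roughly 30 positives. Your cytometer could confuse these with doublets.

4. Use the remaining sessions to film mixed cells every 10 to 20 seconds, looking for puncta crossing at contacts.

Transfer with inserts or conditioned medium shows a route through the medium. Transfer only in mixed cultures supports a need for contact or close proximity, and I'd claim direct connections only if you film them carrying cargo. Shaking is ambiguous because cells still collide. Spend the money on glass-bottomed plates that fit your inserts.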